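Anyone examining a bone graft would take round, empty spaces for marrow fat. Yet I read that in grafts grown from cells in gel, these can lack fat markers altogether, and are probably pockets of the gel itself. Without stains, the cells get credit for fat they never made.

My other reading concerned hydrogels. A program sizes pores by distance to the nearest matrix, so a loose droplet inside one counts as a wall. Two formulations can then seem to differ in pore size when they differ in inclusions. In both accounts, something carried along is mistaken for structure.

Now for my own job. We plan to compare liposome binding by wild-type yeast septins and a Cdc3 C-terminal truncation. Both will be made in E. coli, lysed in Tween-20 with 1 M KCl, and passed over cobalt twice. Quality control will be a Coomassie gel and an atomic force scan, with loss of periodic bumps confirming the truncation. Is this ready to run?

That scan also trusts appearance, which cannot separate structure from residue. My bumps could be the leftover gel, and my constructs the formulations with unequal inclusions. Septins apparently bring bacterial lipid through this procedure, and the bumps would disappear whether they were the extension or lipid upon it. Occupied sites might weaken wild-type binding and understate the mutant's defect, though that is untested.

It isn't ready, and unlike droplets, this can't be corrected in software. I'll extract each batch with chloroform and methanol and assay phosphorus in the washed organic phase, including a blank and a recovery spike. Phospholipid per complex should be low and similar, ideally below the number of binding sites. Otherwise I'll try an on-column CHAPS wash, remove the detergent, recheck lipid and integrity, and see whether affinity shifts.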